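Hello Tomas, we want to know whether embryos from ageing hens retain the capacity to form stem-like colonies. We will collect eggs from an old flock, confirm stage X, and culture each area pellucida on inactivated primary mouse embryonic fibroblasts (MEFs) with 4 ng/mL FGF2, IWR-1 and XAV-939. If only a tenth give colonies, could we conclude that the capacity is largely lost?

You would be reading failure as a property of the sample, in an assay that also depends on partner cells. Wherever the partner is unsuitable, good and bad samples alike score near the floor. MEFs are such a partner for chicken blastoderm in this medium. About a tenth is what ordinary embryos manage on them, so you could report an age effect that does not exist.

Run the assay on STO fibroblasts, which support colonies from most embryos, although the reason is unknown. Inactivate them for two hours with 10 µg/mL mitomycin C, wash, and plate the day before. Retain both inhibitors and your FGF2 dose. Include young hens of the same breed, since the STO evidence is narrow, and infer an age effect only if their embryos clearly do better. Score at two to three days, as these cultures are short-lived anyway.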